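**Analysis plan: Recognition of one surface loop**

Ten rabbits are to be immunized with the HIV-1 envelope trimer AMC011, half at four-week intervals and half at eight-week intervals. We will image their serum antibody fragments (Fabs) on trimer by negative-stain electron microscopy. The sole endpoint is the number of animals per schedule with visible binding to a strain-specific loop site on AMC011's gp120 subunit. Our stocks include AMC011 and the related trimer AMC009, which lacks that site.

We will use AMC011 as the only probe. A second trimer is needed when surveying the full range of responses in AMC011-immunized rabbits, because the vaccine trimer alone misses responses on the relatively conserved gp41 subunit that AMC009 reveals. That gain involves sites the two proteins share. Our endpoint concerns a site that AMC009 does not have, so imaging on it would double Fab use and microscope time without being able to show the binding we are counting.

1. We will purify antibodies from each rabbit's serum, collected at the same interval after its final dose, and digest them into Fabs. Samples will stay separate because the animal is the unit of analysis.

2. We will incubate 1 mg of each Fab preparation with 15 µg of AMC011 overnight. Size-exclusion chromatography will then separate the complexes from free Fab.

3. We will stain and image all complexes under the same conditions, aiming for the same particle count per rabbit. Both schedules will be represented in every session so that imaging day does not track treatment.

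4. We will classify the particles, reconstruct three-dimensional maps, and fit a trimer model to locate the loop. The boundaries of the site will be fixed before any maps are viewed.

5. An analyst who does not know the schedule assignments will score each rabbit as positive when a map shows clear Fab density contacting the site. Other rabbits will be recorded as having no binding detected there on AMC011.

6. We will report the number of positive animals out of five for each schedule, with exact binomial confidence intervals. The comparison will be descriptive, given the group sizes, and its conclusions will concern this loop site.

We will therefore prepare ten AMC011 complexes, one per rabbit, and compare the schedules directly from those maps.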